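A quick look at fly larval tissue after prolonged, genetically triggered killing and a rest suggests that only survivors switch on stress signalling. Yet with a shorter trigger and the same rest, dying cells show the stress reporter too. Advanced death probably depletes it.

Cultured mouse inner ear misleads in a similar way. High doses of cisplatin nearly erase the protein used to recognise sensory hair cells, so that cells still in place are counted as dead. In both tissues, the damage under study appears to remove the evidence by which it is scored.

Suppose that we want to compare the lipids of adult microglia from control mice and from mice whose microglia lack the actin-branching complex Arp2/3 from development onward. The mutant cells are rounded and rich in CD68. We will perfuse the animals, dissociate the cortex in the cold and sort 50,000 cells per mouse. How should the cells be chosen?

Any antibody gate assumes that altered cells keep their usual labels. When a perturbation lowers a label, the cells that change most drop out of the sample. Here the customary label is CD11b, which stands where the reporter and the hair cell protein stood. Losing dim cells would make mutant lipids look too normal, and with a lifelong deletion there is no pulse to shorten.

Which markers move has to be learned by observation. On evidence from one knockout model, these microglia can stay CD45-low, despite their reactive appearance, while splitting into CD11b-high and markedly CD11b-low populations. The reason is unknown. Gate live, single CD45-positive cells and exclude CD3, CD19, Ly6C and Ly6G. Inspect the whole CD11b range within the CD45-low band, and if it splits, sort both populations and extract their lipids separately.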